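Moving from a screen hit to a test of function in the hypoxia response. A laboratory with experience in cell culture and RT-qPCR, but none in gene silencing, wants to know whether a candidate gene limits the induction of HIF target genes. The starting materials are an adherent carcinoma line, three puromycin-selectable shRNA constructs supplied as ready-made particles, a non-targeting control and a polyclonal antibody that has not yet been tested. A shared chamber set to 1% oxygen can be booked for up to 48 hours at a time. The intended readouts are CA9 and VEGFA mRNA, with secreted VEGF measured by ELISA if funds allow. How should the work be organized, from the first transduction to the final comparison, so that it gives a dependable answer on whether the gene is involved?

Build stable pools, select the two best hairpins, and compare them with the non-targeting control in normoxia and hypoxia. If the gene limits the response, both should increase CA9 and VEGFA induction.

Begin with a puromycin kill curve, typically 0.5 to 5 µg/mL, choosing the lowest dose that kills all cells in three to four days. Meanwhile, sample parental cells after 4, 8, 16, 24 and 48 hours of hypoxia to find a submaximal time point, since a plateau could hide an increase. Check that the line has functional VHL.

Under your approved containment, usually BSL-2, transduce at 30 to 50% confluence with 8 µg/mL polybrene, trying MOIs of 1 and 5. Change the medium next day and start selection at 48 hours, continuing until an untransduced well is dead. Keep pools to avoid clonal artifacts, and freeze early stocks.

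Look for at least 70% knockdown by RT-qPCR. Test the antibody on the same cells, trusting a band of the expected size only if it fades with independent hairpins. If it fails, proceed on mRNA. If only one hairpin works, add siRNA or CRISPRi.

Seed matched plates without puromycin to reach about 70% confluence at harvest, because crowding itself induces CA9. Collect at two times, for example 8 and 24 hours, with separate plates and without opening the chamber in between if possible. Lyse immediately, and freeze cleared supernatants with cell counts so the ELISA can wait for funding. Use validated references such as RPLP0 and TBP, avoiding hypoxia-responsive GAPDH.

Confirm knockdown in the same RNA, comparing each hairpin with the control at the same oxygen level. Some stimuli can restore a silenced transcript without changing it in control cells. Hypoxia may not, but checking costs only a few qPCR wells.

Run at least three independent experiments, ideally spanning two transductions, and test the hairpin by oxygen interaction on ΔCq values. Report both oxygen conditions, since a raised baseline can shrink fold induction. Confirm a positive result by rescue with an shRNA-resistant cDNA. A negative result is persuasive only with demonstrated protein loss that lasts through hypoxia. If the target recovers, use a time point where it is still depleted, or CRISPR knockout.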